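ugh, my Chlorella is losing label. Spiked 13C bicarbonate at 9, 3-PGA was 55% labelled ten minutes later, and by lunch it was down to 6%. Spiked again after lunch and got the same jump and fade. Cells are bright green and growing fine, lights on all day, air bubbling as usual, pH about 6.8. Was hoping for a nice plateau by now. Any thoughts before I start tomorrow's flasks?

Your air is almost certainly stripping the label. At pH 6.8, roughly a quarter of the inorganic carbon is dissolved CO2, so the spike is blown off or consumed and replaced with unlabelled carbon, which 3-PGA tracks within minutes. For tomorrow:

1. Buffer at about pH 7.8 with 25 mM HEPES, letting the cells adjust first.
2. Scrub the air through soda lime and reduce the flow, or stir sealed flasks for short runs.
3. Start with 2 to 5 mM labelled bicarbonate, then feed continuously or about every 30 minutes, watching for rising pH.
4. Sample one pilot flask at 10, 30, 60 and 180 minutes to confirm the plateau.

If growth conditions must stay unchanged, bubble CO2-free air blended with about 400 ppm 13CO2 instead.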